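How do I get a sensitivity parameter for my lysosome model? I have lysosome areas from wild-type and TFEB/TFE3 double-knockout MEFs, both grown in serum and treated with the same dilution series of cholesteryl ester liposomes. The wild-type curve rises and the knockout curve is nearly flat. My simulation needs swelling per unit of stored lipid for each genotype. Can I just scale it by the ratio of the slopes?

Your slopes describe lipid offered, and your model needs lipid stored. These knockouts can internalize less even in serum, with weaker dextran labeling and no detectable cholesterol increase after liposomes, so flatness may mean failed delivery. Experience varies across labs, so check yours.

First measure total cholesterol per milligram of protein in washed cells, including early times, and subtract matched vehicle. Raise knockout concentrations, checking vehicle toxicity, until loads match wild type. Then fit area = genotype + load + genotype × load over the overlap and use those slopes. Without overlap, you can't compare sensitivities.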